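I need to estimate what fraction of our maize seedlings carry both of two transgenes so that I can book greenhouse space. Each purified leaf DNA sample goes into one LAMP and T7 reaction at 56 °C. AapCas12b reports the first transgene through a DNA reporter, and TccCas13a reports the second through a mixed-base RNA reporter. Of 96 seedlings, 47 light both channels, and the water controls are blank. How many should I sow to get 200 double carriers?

Before using that fraction, run abundant DNA carrying only the first transgene through the complete mixture. Activated AapCas12b can cut mixed-base RNA, making single carriers look double, while water leaves it inactive. This happens in some setups and not others.

If the RNA channel stays at baseline, sow 200 × 96/47, or about 410, plus a margin. If it rises, keep TccCas13a for internal controls only. Detect the second transgene with HheCas13a and poly(U), which AapCas12b spares, after confirming a usable one-pot signal. Then retype the seedlings and divide 200 by the corrected fraction.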